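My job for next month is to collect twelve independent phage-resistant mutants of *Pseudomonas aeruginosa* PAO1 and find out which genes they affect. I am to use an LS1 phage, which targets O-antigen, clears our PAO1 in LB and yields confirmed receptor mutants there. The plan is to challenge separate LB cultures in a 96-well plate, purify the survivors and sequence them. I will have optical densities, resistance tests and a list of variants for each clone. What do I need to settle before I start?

The medium comes first, because some phages cannot select mutants in LB. Certain LUZ24-like phages multiply on PAO1 there but kill too weakly, whereas in acetate minimal medium they clear the culture and select mutants lacking their receptor, Psl. Results differ between labs, so with a weak killer I would compare both media against phage-free controls.

My phage, though, already clears this parent in LB and yields confirmed receptor mutants. That is everything I need from a selection medium. Changing could even set me back, since some O-antigen phages kill less well in minimal medium.

These are my steps.

1. I will titre the phage stock and start separate LB cultures from single PAO1 colonies, so that the mutants arise independently. I will freeze some parent for sequencing.
2. At an OD600 of about 0.5, I will dilute each culture and mix about 10⁵ cells with 10⁸ PFU in a 200 µL well. I will set up spare wells, along with phage-free and medium-only controls.
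3. I will seal the plate and shake it at 37°C for up to two days. Early on, infected wells should be clear while the phage-free wells grow, which confirms that this stock is behaving normally.
4. I will streak from wells that regrow, keep one colony per starting culture, and take it through three rounds of streaking to remove carried-over phage.
5. I will spot phage dilutions on each clone and on the parent to confirm resistance.
6. I will sequence the resistant clones beside the parent and discard variants they share with it.
7. I will test candidate genes by adsorption and complementation, since a resistant clone has not necessarily lost the receptor.

Nothing here calls for a second medium. I will prepare LB and run the selection as planned.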